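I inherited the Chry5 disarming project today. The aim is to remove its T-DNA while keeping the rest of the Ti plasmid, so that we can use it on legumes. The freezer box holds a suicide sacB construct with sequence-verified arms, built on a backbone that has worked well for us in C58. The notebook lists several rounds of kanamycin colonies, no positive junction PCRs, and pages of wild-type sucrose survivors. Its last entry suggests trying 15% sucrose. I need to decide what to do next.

Records like these arise when a donor vanishes before crossing over and naturally resistant cells grow on kanamycin anyway. Lacking sacB, they survive sucrose too. Neither 15% sucrose nor more picking will help me.

I need the donor to stay around, so I'll rebuild on borderless pVS1. Resistance will then say nothing about integration, which means marking each part. The backbone gets sacB, eforRed, and its own resistance. FRT-flanked sfGFP and spectinomycin resistance go between 1 kb arms lying beyond the outermost borders.

After checking the parent's spectinomycin sensitivity, I'll select transformants and grow eight separately overnight in plain broth so they can drop the plasmid. Then they go onto M9 with spectinomycin and 10% sucrose. I want colonies that stay green with no red on restreaking, backed by PCR from outside the arms. I have no reliable frequency to plan around, so I'll count as I go.

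Afterward, I'll excise the cassette with Flp, accept the single scar, cure the Flp plasmid, and sequence. I'll finish with gall tests against the parent and a separate reporter delivery test.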